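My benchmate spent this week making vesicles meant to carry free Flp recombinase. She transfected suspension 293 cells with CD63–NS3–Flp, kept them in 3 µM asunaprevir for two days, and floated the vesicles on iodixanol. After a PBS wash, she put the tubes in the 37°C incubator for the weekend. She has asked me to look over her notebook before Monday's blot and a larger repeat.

The repeat should be grown without asunaprevir. Monday's blot will probably show almost nothing but fusion, because cargo packaged under inhibition stays attached after purification, and a warm weekend does not restart cleavage. The drug is also dispensable, as NS3 evidently leaves time for some Flp to be sorted before it is cut. She should isolate the next batch cold at 48 hours and skip the incubator. Flp is an extrapolation from limited Cre data, so she should first compare free Flp per particle in a small drug-free batch and her present one.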